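Making more of something can conceal the difference that an experiment depends on. In mice, deleting part of a transcription factor can raise its abundance, possibly through lost self-repression. The extra copies partly cover for the defect, so mutants look too close to normal.

In brain organoids, a light-driven enzyme placed in the cytosol as a negative control changes cell fate just as its ciliary counterpart does, possibly because sustained output floods both compartments. The mechanisms differ, but each comparison seems to narrow through excess.

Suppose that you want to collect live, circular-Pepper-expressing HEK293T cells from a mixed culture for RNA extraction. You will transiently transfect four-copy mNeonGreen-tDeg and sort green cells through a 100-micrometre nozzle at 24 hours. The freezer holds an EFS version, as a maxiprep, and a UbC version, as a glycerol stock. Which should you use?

Sorting also rests on a difference that oversupply can narrow. The reporter is the abundant component here, and Pepper-free cells are the supposed negatives. If they glow, they will contaminate your collection.

Choose UbC. The reporter is dark only within a limited expression range, which EFS exceeds in these cells, probably by outpacing degradation.

1. Prepare the UbC plasmid, expecting about tenfold activation, against twofold with EFS.
2. Transfect known Pepper-positive and Pepper-negative cells with equal amounts.
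3. At 24 hours, confirm that the negatives are nearly dark, and set the gate above them.
4. If they glow, compare miniCMV before sorting.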